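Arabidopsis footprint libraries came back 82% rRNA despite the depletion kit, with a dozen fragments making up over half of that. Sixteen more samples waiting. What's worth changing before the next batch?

Add custom depletion against those dozen fragments, since kits designed for longer rRNA often miss the short pieces left by digestion. Removing them completely would take your non-rRNA reads from 18% to at least 30%.

- Order antisense oligos with 5′ biotin and pool them roughly by contaminant abundance, checking first for matches to Arabidopsis mRNAs. Map against chloroplast and mitochondrial rRNA too, so that you catch every major fragment.
- Hybridize after linker ligation in 2× SSC, denaturing briefly and cooling slowly to 37°C, then capture with excess streptavidin beads. I'd avoid RNase H depletion, which can damage footprints and blur periodicity.
- If your gel cut is broad, compare rRNA and coding read lengths. Narrow it to about 27 to 31 nt if the contaminants mostly fall outside that range.
- Keep digestion conditions the same if periodicity is good, because changing them changes which fragments you need to remove.

Pilot this on two samples, ideally spare material, and sequence about a million reads each before committing all sixteen. If the gain is small, deeper sequencing is reasonable as long as duplication stays low. Your existing libraries may also be rescued by Cas9 cleavage of the same contaminants. Should you combine old and new libraries, include protocol as a batch term and make sure it isn't confounded with treatment.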